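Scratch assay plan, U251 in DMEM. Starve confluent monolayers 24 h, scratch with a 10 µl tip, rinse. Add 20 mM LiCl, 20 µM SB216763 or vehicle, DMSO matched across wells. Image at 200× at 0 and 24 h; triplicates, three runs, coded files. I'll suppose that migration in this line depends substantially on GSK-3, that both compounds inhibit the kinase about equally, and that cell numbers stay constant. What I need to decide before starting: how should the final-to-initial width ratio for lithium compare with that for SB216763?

With cell numbers constant, the remaining gap reflects movement, and equal GSK-3 inhibition should slow that movement equally. What I have to check is whether anything else acts differently in the two arms. Starvation, tip damage, rinsing and DMSO are shared, and two brief imaging sessions give little opportunity for photochemistry with the coloured SB216763.

Lithium chloride is also a salt, though. Adding 20 mM contributes nearly 40 mOsm/kg to a medium of roughly 330, an increase of about 12%. Cells will shrink slightly, but they normally restore their volume within minutes to hours. To separate the two arms, this would have to cause a sustained slowing comparable to a good part of the GSK-3 effect. I might expect that from an extra 100 mOsm/kg or more, but here it should be minor. Wells with 20 mM added NaCl would be a cheap way to show it.

Lithium also inhibits inositol monophosphatase, which could deplete the phosphoinositides used at the leading edge. However, DMEM supplies about 40 µM inositol, which buffers against depletion, so I see no good reason for this to rival a substantial dependence on GSK-3. As for SB216763, it is hydrophobic and could lose some material to precipitation or plastic, but that would matter through weaker kinase inhibition, and I have already taken inhibition to be about equal.

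I therefore expect the final-to-initial width ratios for lithium and SB216763 to be about the same, with both higher than vehicle because more of the wound stays open. Any extra slowing from the salt should be small, and I would run the plan as written.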